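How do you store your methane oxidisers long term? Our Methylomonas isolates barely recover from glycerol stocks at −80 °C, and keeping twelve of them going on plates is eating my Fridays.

Switch to 5% (v/v) DMSO, since glycerol works poorly for many methanotrophs, including Methylomonas.

Harvest liquid cultures in mid to late exponential phase and resuspend them about tenfold concentrated in fresh NMS with the DMSO. For fussy isolates, also try 5% DMSO in tenfold diluted tryptic soy broth with 1% trehalose. Make around ten 0.5 mL vials each and freeze promptly at about 1 °C per minute in a freezing container. Liquid nitrogen vapour is best for years of storage, but −80 °C usually works.

Thaw quickly at 30 °C, spin gently to remove the DMSO, and put the whole vial into 5 to 10 mL of NMS under your usual methane atmosphere. A heavy inoculum in liquid recovers much better than a direct streak. Allow two weeks before giving up, and check purity on dilute nutrient agar without methane, because heterotrophs recover faster.

Revive one vial of each isolate before retiring its plates. Meanwhile, and for any that refuse to freeze, keep grown slants in sealed tubes under methane and air at 4 °C. Start with monthly transfers and stretch the interval as survival allows, which should give you most of your Fridays back.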